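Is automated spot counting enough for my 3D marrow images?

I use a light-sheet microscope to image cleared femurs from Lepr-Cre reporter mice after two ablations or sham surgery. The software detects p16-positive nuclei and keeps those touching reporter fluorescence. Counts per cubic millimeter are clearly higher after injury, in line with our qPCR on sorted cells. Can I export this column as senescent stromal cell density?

Not yet, because your filter also accepts adipocytes. Repeated injury converts stromal cells to fat, the reporter stays on, and those adipocytes are the likely source of most p16 signal. Sorting largely discards them, so agreement with qPCR identifies nothing.

Add perilipin and LepR channels, segment adipocytes apart from LepR-positive, perilipin-negative stroma, and verify nuclear assignments through the optical slices. Export total and p16-positive counts for each class per mouse. Compare both abundance and positives divided by total with shams. Until then, label the column "p16-positive Lepr-lineage cells."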